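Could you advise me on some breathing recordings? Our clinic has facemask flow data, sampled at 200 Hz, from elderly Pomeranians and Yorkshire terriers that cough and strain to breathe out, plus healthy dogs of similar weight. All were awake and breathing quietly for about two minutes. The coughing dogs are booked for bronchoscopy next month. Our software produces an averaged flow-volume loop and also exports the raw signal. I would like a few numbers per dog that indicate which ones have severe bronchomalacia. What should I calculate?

Use the raw export and analyze it against time. A severely affected dog may release most of its breath at once, probably by abdominal effort, and then exhale faintly for roughly three quarters of expiration. That tail contains so little air that averaging by volume nearly erases it. The loop may be unscooped, with a normal ratio of peak to mid-volume flow.

Here is what I would do.

1. Verify the zero-flow baseline, because a small offset accumulates over a long tail.
2. Pick five to ten steady breaths per dog. Let each expiration run until sustained inspiration begins, so that noise crossing zero cannot end it prematurely. Call its duration Te.
3. Draw flow against time, with a line at 25% of peak expiratory flow. Time the interval from the fall below that line, after the peak, to the end of expiration. Divide by Te to get the low-flow fraction.
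4. Draw the volume still to be exhaled, V(t), against time, looking for a steep fall that levels out. Compute the area percentage, 100 × ∫V(t)dt / (tidal volume × Te), over expiration. Constant flow gives 50%, and early emptying lowers it.
5. For support, divide peak expiratory by peak inspiratory flow. Expect it to rise, despite what classic obstruction suggests. The expiratory-to-inspiratory time ratio discriminates poorly.
6. Take each dog's medians, and provisionally flag a fraction above 0.14 or an area of 31% or less.
7. Inspect borderline or conflicting results. Make sure any tail repeats and is not a mask leak or resting pause. Keep the loop as a secondary plot, since bronchitis can scoop it.

These cutoffs rest on thin evidence, so have your endoscopist grade the airways without seeing the scores, then check agreement. Accuracy is unknown for mild disease, large breeds and separating collapse from other causes of cough. Please scope the unflagged patients too, because normal values do not exclude collapse.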